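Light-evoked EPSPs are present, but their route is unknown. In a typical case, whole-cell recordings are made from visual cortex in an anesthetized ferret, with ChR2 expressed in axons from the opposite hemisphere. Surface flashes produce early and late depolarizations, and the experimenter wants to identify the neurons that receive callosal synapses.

Late responses may be relayed locally or simply driven too weakly. Set the light to about 20 mW, measure onsets, and apply 1 mM TTX topically. Retest after current-evoked spikes cease. EPSPs that remain are direct. Do not automatically add 4-AP as in slices, since strong illumination in vivo can sustain monosynaptic release without this convulsant.

Where pre-drug onsets distinguish remaining from abolished responses, use that boundary, roughly 5 ms, for untreated cells under identical light. These settings derive from mice, so first check them on an established ferret pathway.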